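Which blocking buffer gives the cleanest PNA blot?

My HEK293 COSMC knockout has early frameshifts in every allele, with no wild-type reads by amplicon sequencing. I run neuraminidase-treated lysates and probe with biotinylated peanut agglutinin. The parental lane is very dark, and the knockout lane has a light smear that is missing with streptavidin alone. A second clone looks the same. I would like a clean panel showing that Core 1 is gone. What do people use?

The detail that stands out is that both clones lack the chaperone but still have the gene for the synthase, C1GALT1. HEK293 cells appear to have a feeble second chaperone, COSMC2, previously written off as a pseudogene. You could be trying to block away real Core 1.

Before changing buffers, run an equally loaded C1GALT1-knockout HEK293 lysate alongside, with the same neuraminidase treatment and a long exposure. Signal above that lane is probably Core 1. Galactose competition is useful too, although it only tells you that the binding involves sugar. Within the detector's linear range, calculate (COSMC lane − C1GALT1 lane) / (parental lane − C1GALT1 lane) to get relative PNA binding.

Next, target COSMC2 in one clone, making sure that your guides and primers distinguish it from COSMC. Losing the extra smear would implicate it. That is worth checking yourself, as the case for COSMC2 so far depends on lectins and very few lines.

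For now, show the smear and say "strongly reduced." To claim absence, use a verified synthase knockout or double chaperone knockout.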